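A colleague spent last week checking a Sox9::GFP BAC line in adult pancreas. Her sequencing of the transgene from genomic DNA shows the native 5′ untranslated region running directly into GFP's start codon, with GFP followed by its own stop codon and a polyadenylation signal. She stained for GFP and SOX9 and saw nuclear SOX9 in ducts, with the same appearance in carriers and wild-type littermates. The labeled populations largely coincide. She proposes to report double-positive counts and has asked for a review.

A hasty verdict that the overlap is too good to trust would throw away valid evidence. That objection applies when a reporter retains an in-frame piece of the native protein and the antibody binds it. The reporter then supplies both signals, so even cells expressing it wrongly appear correct. A typical warning is a normally nuclear stain that follows GFP into the cytoplasm.

Her sequence settles this concern. It comes from the animals themselves and shows a reading frame containing GFP alone, so there is no SOX9 fragment to recognize. The matching nuclear pattern in the two genotypes agrees with this. She has no need to build an expression construct or validate indirectly through a third marker, and should proceed with the ordinary count.

1. She should sample fields from several animals without choosing them by GFP brightness, and include tissue outside the ducts so that stray expression can be found.

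2. She should set thresholds before scoring, using wild-type sections for GFP background and sections without primary antibody for secondary background. Single-stained sections will show any bleed-through.

3. She should identify cells by a nuclear counterstain in single confocal planes and score each channel separately. Projections can merge neighboring duct cells. Dim nuclei above background should count as positive.

4. For each animal, she should divide the double-positive count by all GFP-positive cells to show how often the reporter is right. She should then divide it by all SOX9-positive cells to show how much of the native population is captured.

5. She should report both fractions with their variation between animals and describe where any single-positive cells lie.

Her approach is sound. If both fractions are high, she can conclude that GFP tracks SOX9 in adult pancreas. Other organs or ages would need their own counts.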